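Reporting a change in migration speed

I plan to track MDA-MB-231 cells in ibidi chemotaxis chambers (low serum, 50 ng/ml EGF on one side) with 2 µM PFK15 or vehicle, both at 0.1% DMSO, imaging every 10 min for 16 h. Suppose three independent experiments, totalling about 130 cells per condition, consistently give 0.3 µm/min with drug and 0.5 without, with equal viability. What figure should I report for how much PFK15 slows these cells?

The figure should be the change relative to the vehicle control. Speed falls from 0.5 to 0.3 µm/min, a difference of 0.2 µm/min, and 0.2 divided by 0.5 is 40%. Treated cells therefore move at 60% of the control speed.

Could DMSO have shifted the baseline enough to distort that figure? At 0.1%, it is generally well tolerated by these cells over 16 h, and both groups receive the same amount. Any small effect on speed or gradient sensing is present on both sides of the comparison. To change the answer, the solvent would have to substantially alter the response to PFK15, and there is no reason to expect that at this concentration. The vehicle group is the right denominator, and no correction is needed. Equal viability also argues against the lower speed simply reflecting dying cells.

For the uncertainty, calculate the mean speed for each condition within each experiment, then the percentage reduction for each of the three pairs. Give the mean of those reductions with its standard deviation or confidence interval. Any statistical test should use the paired experiment means, with n = 3, since cells sharing a chamber are not independent replicates. The individual cell speeds can be plotted behind those means to show their spread. Include the 10 min frame interval in the methods, because measured track speed depends on how often positions are sampled.

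Report that **2 µM PFK15 reduced mean migration speed by about 40% relative to vehicle**, from 0.5 to 0.3 µm/min, in an EGF gradient over 16 h, with no difference in viability (three independent experiments, about 130 cells per condition).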